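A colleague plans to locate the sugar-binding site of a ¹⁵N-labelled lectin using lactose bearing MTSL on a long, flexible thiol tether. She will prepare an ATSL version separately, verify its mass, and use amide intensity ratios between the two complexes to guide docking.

A correct mass cannot validate this reference. On the mobile arm of the carrier protein mACP9, ATSL doubles amide peaks, including those with the strongest PREs, while reduced MTSL gives single peaks. If that comes from the arm lodging against the protein in two ways, her tether might do likewise. She should finish the paramagnetic measurements, add fivefold ascorbate over nitroxide for two hours at 25 °C, and check pH and complete recovery. She should dock only once this reference shows single, full-strength peaks near those of the plain lactose complex.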